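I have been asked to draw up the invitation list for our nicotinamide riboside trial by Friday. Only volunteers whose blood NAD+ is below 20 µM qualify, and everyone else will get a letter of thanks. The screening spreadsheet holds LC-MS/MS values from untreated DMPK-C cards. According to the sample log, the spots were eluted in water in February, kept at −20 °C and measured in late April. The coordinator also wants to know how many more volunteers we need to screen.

NAD+ readings drop on cards but can roughly double in water eluates frozen this long. Sorting this spreadsheet could therefore turn away eligible volunteers and inflate my screening estimate. I cannot simply halve the values, because the gain differs between samples.

I will hold the letters and request new spots, either on guanidinium-coated cards or with eluates brought to 67% acetonitrile before freezing. Little is known about deficient donors, so I will check some low samples before and after storage. Both the list and the forecast will come from the new measurements.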